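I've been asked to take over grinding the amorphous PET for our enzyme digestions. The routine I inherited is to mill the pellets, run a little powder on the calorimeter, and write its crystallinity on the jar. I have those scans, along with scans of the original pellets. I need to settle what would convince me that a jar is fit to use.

Low crystallinity won't convince me, because grinding can leave chains noncrystalline yet rigid and harder to digest. I need to know how much stays mobile, which the height of the glass transition step tells me.

From each first heating, I'll divide that heat-capacity jump by 0.405 J/(g·K) to get the mobile amorphous fraction. Whatever is neither mobile nor crystalline is rigid amorphous. A jar passes only when all three shares match the pellets. If mobile has given way to rigid beyond my measurement error, it fails.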